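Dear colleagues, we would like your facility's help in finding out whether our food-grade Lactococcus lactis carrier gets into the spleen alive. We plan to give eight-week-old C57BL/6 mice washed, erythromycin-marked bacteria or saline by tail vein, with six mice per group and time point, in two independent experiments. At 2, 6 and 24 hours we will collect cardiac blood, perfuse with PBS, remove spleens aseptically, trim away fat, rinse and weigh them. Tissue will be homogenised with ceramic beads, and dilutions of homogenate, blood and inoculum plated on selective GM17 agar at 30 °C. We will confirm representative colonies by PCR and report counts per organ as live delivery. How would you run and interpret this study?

Bacteria in trapped blood could be mistaken for splenic delivery, particularly because perfusion clears the red pulp poorly. However, a spleen of roughly 100 mg holds at most a few tens of microlitres of blood, around one or two percent of the circulating volume. Liver and spleen usually clear injected bacteria within minutes to tens of minutes, so by two hours organ counts should greatly exceed this contribution. The paired blood counts allow that comparison in every mouse.

Killing might instead outrun sampling, since L. lactis is poorly equipped to survive phagocytes. The dose is unstated, but as a rough illustration, 100 million organisms with five percent reaching the spleen would deposit five million. Even 99.9 percent killing would leave 5,000, well above a detection limit of tens of colonies per organ. The two-hour sample should thus detect live arrival, and later samples will describe persistence.

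Marker loss is unlikely to matter much, because plasmid segregation requires division and little growth is expected within a day in the host. Ordinary tissue homogenisation with ceramic beads is much gentler on thick-walled cocci than deliberate lysis with fine beads. It may break up chains, shifting recovery relative to the inoculum by a small factor, but cannot create live organisms. Erythromycin selection, saline controls and PCR together make contaminants an unlikely explanation, while trimming and rinsing limit carryover from neighbouring tissue.

Colonies cannot reveal whether bacteria were inside cells or had released any cargo, and they count survivors at sampling rather than all arrivals. The stated question, however, asks only whether the carrier reaches the organ alive, which culture measures directly.

The study should go ahead as planned. Confirmed counts per spleen well above the contribution from blood would show live delivery after intravenous injection with high confidence, and declining counts would most likely reflect clearance. The risk of a misleading answer appears low.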